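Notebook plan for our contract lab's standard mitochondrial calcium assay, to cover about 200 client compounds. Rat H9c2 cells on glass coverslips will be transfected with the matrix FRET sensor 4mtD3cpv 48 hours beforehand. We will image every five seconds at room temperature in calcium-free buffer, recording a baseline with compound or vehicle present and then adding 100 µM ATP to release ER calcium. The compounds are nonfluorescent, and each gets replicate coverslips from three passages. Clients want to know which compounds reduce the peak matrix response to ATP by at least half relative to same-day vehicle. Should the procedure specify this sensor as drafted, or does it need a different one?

A treated coverslip and its vehicle control share passage, transfection, temperature, buffer and agonist. Differences in expression largely cancel in the FRET ratio, and nonfluorescent compounds add no emission. Time in calcium-free buffer affects ER content, but the same baseline schedule applies to both. A compound might also shift matrix pH, although this cameleon tolerates modest shifts better than many single-fluorophore indicators, so replacement would gain little there.

A fault shared by both groups would be harder to see. The main candidate is saturation, since two different peaks above the sensor's range would look alike in every replicate. D3cpv has a dissociation constant near 0.6 µM and remains useful into the low micromolar range. Here, purinergic stimulation of H9c2 cells draws on a finite store with no extracellular influx, so a modest matrix transient is expected. Nothing stated suggests tens of micromolar, and a lower-affinity sensor would sacrifice signal from the inhibited responses that must be measured.

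Curvature below saturation still affects the meaning of half. With simple binding, a rise from 0.1 to 1 µM moves occupancy from 0.14 to 0.63. Halving that rise gives 0.48, only about 30% less response. A halved ratio response is therefore a conservative criterion for halved calcium, which is a matter of calibration rather than sensor choice.

Five-second sampling could miss a brief cytosolic spike, but matrix transients at room temperature generally last tens of seconds. Compounds that reduce ER release will score alongside uptake inhibitors, which is appropriate because clients asked about the response to ATP, whatever the mechanism.

Specify 4mtD3cpv as drafted. Its range is likely, though not certain, to cover these responses well. As the one precaution, obtain minimum and maximum ratios with ionomycin on each day's vehicle coverslips, and apply the 50% cutoff to the calibrated calcium rise.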